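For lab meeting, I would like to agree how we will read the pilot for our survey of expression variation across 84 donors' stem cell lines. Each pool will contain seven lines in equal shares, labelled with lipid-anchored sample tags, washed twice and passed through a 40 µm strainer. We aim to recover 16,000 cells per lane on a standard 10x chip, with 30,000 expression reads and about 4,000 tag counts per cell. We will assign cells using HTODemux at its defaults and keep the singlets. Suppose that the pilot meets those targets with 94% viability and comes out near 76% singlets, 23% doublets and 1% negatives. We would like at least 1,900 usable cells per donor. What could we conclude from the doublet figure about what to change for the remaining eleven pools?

The obvious reading is that the lane was overloaded. However, a standard chip gives roughly 0.8% doublets per thousand cells recovered, or 16 × 0.8 = 12.8%. Tags reveal only pairs from different donors, so the expected figure is about 12.8 × 6/7 = 11%. Loading explains only half of the 23%.

The excess matters. The pilot would give 16,000 × 0.76 / 7 ≈ 1,737 singlets per donor, whereas 11% doublets and 1% negatives would give 16,000 × 0.88 / 7 ≈ 2,011. Cutting recovery to 13,000 could never meet the target, since even perfect assignment gives only 13,000 / 7 ≈ 1,857.

Clumping could add real doublets, as pairs can pass a 40 µm strainer. Yet incompletely dissociated cells share a tag and would be called singlets, so the sticking would have to occur after pooling.

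Single cells could also be called positive for two tags. High viability and 4,000 tag counts argue against extensive cell death or sparse counting, but neither these nor the washes exclude lipid tags transferring after pooling. HTODemux could also set its thresholds within the background. Either would produce many doublets and few negatives, just as real aggregation would.

Donor genetics can separate these explanations. A true mixed doublet contains two genotypes, while a miscalled singlet contains one, and 30,000 reads per cell should distinguish them without another experiment.

The doublet figure alone therefore justifies no particular change. The plan should be to demultiplex the pilot genetically, using souporcell or Vireo, before running the other eleven pools. If the excess calls contain one genotype, keep the loading and assign by genotype. If they contain two, address aggregation after pooling. Miscalling seems likelier, with moderate confidence, but even full rescue leaves little margin, so check each donor's count after quality filtering against 1,900.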